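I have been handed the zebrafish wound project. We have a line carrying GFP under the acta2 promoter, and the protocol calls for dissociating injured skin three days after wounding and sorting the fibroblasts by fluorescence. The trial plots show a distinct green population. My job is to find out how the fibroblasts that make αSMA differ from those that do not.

I need to know what the dark cells contain. In infarcted mouse hearts, an αSMA reporter can miss roughly four-fifths of protein-positive cells at day 4, although green cells are mostly genuine and agreement is good by day 10. Our fish may behave differently, so I will co-stain day 3 fibroblasts for GFP and αSMA, using an antibody validated in zebrafish, and count agreement both ways. If more than about a tenth of dark cells contain αSMA, I will sort fixed cells on the antibody or validate a later harvest.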